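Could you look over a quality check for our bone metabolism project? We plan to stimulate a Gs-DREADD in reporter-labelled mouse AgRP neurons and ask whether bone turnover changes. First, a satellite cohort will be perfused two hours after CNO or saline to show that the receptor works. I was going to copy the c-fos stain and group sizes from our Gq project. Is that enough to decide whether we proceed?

Base that decision on phosphorylated CREB (pCREB). Unlike Gq, Gs can raise pCREB in these neurons and drive prolonged feeding while c-fos stays flat, so your check could reject a functioning receptor. Use fed mice early in the light phase, since fasting elevates pCREB, and score each animal's percentage of reporter cells that are pCREB-positive. Pilot both stains, because the evidence covers few conditions. From the pCREB difference, Δ, and between-animal standard deviation, σ, allow about 16(σ/Δ)² + 1 mice per group for 80% power at two-sided 5% significance. Never drop animals for lacking c-fos.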